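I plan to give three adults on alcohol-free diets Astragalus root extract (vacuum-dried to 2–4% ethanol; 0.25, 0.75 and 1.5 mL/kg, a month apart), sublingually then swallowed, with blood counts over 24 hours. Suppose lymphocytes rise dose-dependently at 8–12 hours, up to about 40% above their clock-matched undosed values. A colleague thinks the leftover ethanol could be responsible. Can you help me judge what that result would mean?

The ethanol question begins with the dose. For a 70 kg adult, 1.5 mL/kg is 105 mL of extract. At 2–4% by volume, that contains about 1.7–3.3 g of ethanol, at most a quarter to a third of a standard drink. Spread through roughly 40 litres of body water, it gives a ceiling near 0.008% in blood, and metabolism during absorption would lower the real peak. The smallest dose supplies one sixth as much.

Ethanol can shift white cell counts, and here its dose rises in step with the herb's, so dose dependence alone cannot separate them. However, appreciable shifts are associated with intoxicating amounts, roughly ten or more times this exposure. At a clearance of around 7 g per hour, these few grams would be gone within about an hour, long before the rise at 8–12 hours. Sublingual holding would speed the uptake of only a small portion, and an alcohol-free diet would not make so little ethanol potent enough to cause a delayed 40% increase.

Daily rhythm is a larger potential influence, since lymphocytes normally climb towards evening and night by an amount that can rival this effect. Comparison with clock-matched undosed values already accounts for that, provided sleep, meals and activity are similar. Ordinary variation between days could contribute to any one value, but would be unlikely to produce the same dose ordering and timing in all three people.

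The result would therefore be reasonable preliminary evidence that the extract transiently raises circulating lymphocytes, and residual ethanol is a very unlikely explanation. A matched ethanol-in-water dose could address the colleague's objection directly, but should show essentially nothing. A rise this quick most likely reflects redistribution of existing cells between tissues and blood, so it would not by itself show new lymphocyte production or improved immunity.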